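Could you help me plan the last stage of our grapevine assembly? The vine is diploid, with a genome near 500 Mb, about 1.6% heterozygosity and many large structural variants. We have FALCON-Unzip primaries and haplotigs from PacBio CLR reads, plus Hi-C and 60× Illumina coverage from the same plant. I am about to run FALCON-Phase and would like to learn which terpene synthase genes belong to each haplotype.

Haplotigs arise where homologs diverge, so their ends may contain sequence the primary lacks. FALCON-Phase normally removes these unaligned ends, possibly taking terpene synthases with them. Unless a default run loses little, change the placement script so that every placed haplotig extends from zero to its full length, anchored by the existing alignment. Then mince again and phase. Use Merqury to confirm that both phases together retain nearly all the heterozygous Illumina k-mers your input contained. Call gene differences between unzip-style haplotigs and phased primaries, as pseudohaplotypes can make one-sided genes appear homozygous.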